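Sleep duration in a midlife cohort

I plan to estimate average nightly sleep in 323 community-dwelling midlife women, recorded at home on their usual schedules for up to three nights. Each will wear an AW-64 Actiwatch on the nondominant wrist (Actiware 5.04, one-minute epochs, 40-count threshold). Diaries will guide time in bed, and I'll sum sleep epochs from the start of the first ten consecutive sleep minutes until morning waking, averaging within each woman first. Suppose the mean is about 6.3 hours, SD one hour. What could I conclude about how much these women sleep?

You could conclude that these women sleep a little over six hours a night on average at home, as estimated by actigraphy. The standard error is one hour divided by the square root of 323, or about 3.3 minutes, giving a 95% confidence interval of roughly 6.2 to 6.4 hours. The group average is below the commonly recommended seven hours.

That interval covers sampling error, so it is worth asking whether inferring sleep from movement could shift the mean much further. The watch can score lying quietly awake as sleep, and restless sleep as waking. For a rough sense of scale, if a woman spends 50 to 60 minutes awake during the night and the watch misses half, she gains 25 to 30 minutes. If it also scores 5 to 10% of her real sleep as waking, she loses about 20 to 40 minutes. These errors are of similar size and run in opposite directions, and your diary limits and ten-minute onset rule restrict how much quiet evening rest can be counted.

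A large net bias would require much of the cohort to lie still and awake for long periods, or to move a great deal while asleep. That could happen in a sleep clinic, but is unlikely in a community sample on their usual schedules. For the true mean to reach seven hours, the watch would have to undercount by about 40 minutes a night even after the quiet wakefulness it adds. Misclassification may matter for individual women, but it is unlikely to change your conclusion about the group.

Up to three nights each is also adequate for a cohort mean, because night-to-night variation averages out over so many participants. Report actigraphic sleep duration as 6.3 hours per night (SD 1.0, 95% CI 6.2 to 6.4), along with the device and scoring settings.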